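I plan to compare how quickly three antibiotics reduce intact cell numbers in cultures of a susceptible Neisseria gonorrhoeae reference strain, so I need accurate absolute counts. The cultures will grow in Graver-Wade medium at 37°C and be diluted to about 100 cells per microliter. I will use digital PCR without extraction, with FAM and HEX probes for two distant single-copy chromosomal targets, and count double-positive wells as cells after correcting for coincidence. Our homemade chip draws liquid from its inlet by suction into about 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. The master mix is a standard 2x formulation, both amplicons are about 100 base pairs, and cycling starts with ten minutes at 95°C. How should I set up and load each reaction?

My first thought is to mix cells with master mix and load them together. But a double-positive well represents a cell only if that cell stays intact until it is partitioned.

Gonococci autolyze readily, especially at alkaline pH, and master mixes are typically alkaline and may contain detergent. Antibiotic-damaged cells could be more fragile still. Lysis in the tube could separate the targets and lose a count, or, since gonococci carry several chromosomes, scatter long DNA into extra double-positive wells. Either bias could differ between drugs and mimic different killing rates.

Other worries seem smaller. Ten minutes at 95°C should open these cells, and short amplicons tolerate crude lysate. Multiple chromosomes inside one cell still occupy one well. Fragmented DNA from dead cells is handled by the coincidence correction, although an attached diplococcus will count once.

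Premixing quickly would shorten the exposure, but dead-end wells allow something better. If I draw the cells in first and the mix afterward, flow is inward, so anything released should remain in its own well.

Would the numbers work? Using 6 µL of sample gives 6 × 100 = 600 cells, or 600/2,000 = 0.3 per well, which is comfortable. That leaves 12 − 6 = 6 µL for the 2x mix. The new risk is that wells receive unequal proportions of the two liquids.

I would therefore load sequentially. Dilute each sample immediately before use in a near-neutral, low-salt buffer made isotonic with sucrose. Draw in all 6 µL, follow it with 6 µL of 2x mix carrying both primer pairs and probes from concentrated stocks, and then follow with oil, admitting no air between them. Cycle promptly, and divide the corrected count by 6 µL before applying the dilution factor.

I'm fairly confident this will preserve counts better than premixing, but less sure that your chip will fill evenly. I would check that once with a tracer dye in the sample, and run a deliberately lysed culture to see whether free DNA leaves excess double positives.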